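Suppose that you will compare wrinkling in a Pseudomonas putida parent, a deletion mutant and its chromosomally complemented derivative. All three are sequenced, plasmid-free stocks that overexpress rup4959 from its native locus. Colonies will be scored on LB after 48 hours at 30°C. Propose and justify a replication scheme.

Model answer: Smoothness implicates the deleted gene only if the cyclase gene is sound. Where each clone acquires its own copy of a construct, faulty copies can imitate a mutant phenotype. This is the concern with rup4959 on pBBR1, which reportedly undergoes unexplained rearrangement on electroporation, and so calls for mating, plasmid checks and at least 50 exconjugants.

That problem requires a plasmid to be delivered. These strains carry the gene in verified chromosomes and will receive no DNA, so ordinary replication is sufficient.

Grow three independent cultures per strain on separate days, spot all strains together at equal density, and score them blind, counting each culture as one replicate. Attribute smoothness to the deletion if both the parent and the complemented strain wrinkle.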